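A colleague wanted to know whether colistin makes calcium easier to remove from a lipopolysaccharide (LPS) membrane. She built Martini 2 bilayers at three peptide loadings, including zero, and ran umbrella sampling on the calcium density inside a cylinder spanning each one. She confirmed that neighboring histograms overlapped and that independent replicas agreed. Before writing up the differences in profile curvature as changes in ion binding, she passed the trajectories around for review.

The sampling checks are sound, but they cannot show whether the membrane stayed mobile. In Martini 2, removing calcium can freeze the nearby sugars, ions and water, and colistin brings this on at milder depletion. Replicas may agree because they all froze, and a peptide that eases displacement could appear to hinder it.

She should map the time-averaged lateral densities of calcium, LPS core and headgroup water separately for every window, using equal intervals. Sharp spots, especially in water, indicate immobilized beads. Over those intervals, she should also calculate each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the average against calcium density. Freezing begins where the maps sharpen and RMSF drops below that of the unbiased, peptide-free membrane.

Curvatures should be compared only where all three loadings remain mobile. If there is no such range, or stiffening follows freezing, she should report that the effects are inseparable. This precaution is unvalidated and freezing is only a suspected artifact, so she should check the trend atomistically, with and without colistin.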